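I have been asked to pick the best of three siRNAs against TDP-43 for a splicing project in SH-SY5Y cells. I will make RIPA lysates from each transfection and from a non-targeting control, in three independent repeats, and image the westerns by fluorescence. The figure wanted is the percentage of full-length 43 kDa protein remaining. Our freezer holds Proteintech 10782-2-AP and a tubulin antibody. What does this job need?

First I should settle whether the antibody we own will do. The choice matters when someone wants the scarce endogenous 35 kDa fragment. In these lysates, Abcam ab57105 shows that band faintly, while 10782-2-AP does not reliably pick it up. The evidence is limited and labs differ in what they find, so for a fragment project I would check both antibodies on my own samples against a knockdown.

My readout, though, is the 43 kDa protein alone. Both antibodies detect that, and seeing or missing the smaller band would not alter the number I have to deliver. A second antibody would add cost without helping me choose an siRNA, so this is an ordinary western.

1. I'll measure protein concentrations and load equal amounts, keeping each repeat's control and three siRNA samples on one gel.
2. After transfer and blocking, I'll probe with 10782-2-AP and the tubulin antibody under our normal conditions, using the matching fluorescent secondaries.
3. I'll scan so that TDP-43 and tubulin are both unsaturated. The control lanes need particular attention, because clipping their bright bands would make the knockdown look weaker than it is.
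4. I'll draw consistent boxes on the raw images and subtract local background from each band.
5. For every lane, I'll divide the 43 kDa signal by tubulin. The percentage remaining is 100 times that ratio divided by the ratio for the non-targeting control on the same blot.
6. I'll plot all three repeats for each siRNA, together with their mean, so the group can see how consistent each one is.

I'll label the axis "full-length TDP-43" and draw no conclusions about fragments from these membranes. I'm going ahead with the antibody in the freezer, and I'll recommend the siRNA that consistently leaves the least protein.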